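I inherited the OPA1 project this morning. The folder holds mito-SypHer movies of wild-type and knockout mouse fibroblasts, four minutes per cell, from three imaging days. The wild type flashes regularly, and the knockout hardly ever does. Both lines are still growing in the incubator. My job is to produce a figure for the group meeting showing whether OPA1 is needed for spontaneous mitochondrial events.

What does a missing flash tell me? A flash is the alkalinization accompanying a voltage dip, so either the dips have stopped or they continue without a detectable pH response. These movies would look identical either way.

I need new recordings with 20 nM TMRM, capturing both probes concurrently every second at 37°C. Above all, I must pick events from TMRM alone, as abrupt, reversible losses beyond noise, one per synchronous region. Afterwards I will check SypHer for stable focus and a rise within about a frame of onset.

The figure gets two panels, showing each cell's dips per minute and its fraction of dips with a flash. I want roughly 60–200 dips per line across at least three experiments. If only the fraction falls, initiation is intact, though I cannot simply blame defective fusion.

Other groups' results are mixed, so I will verify that our wild-type fraction is near 90% or above. I will also check signal range and cell health, then re-express OPA1, expecting that rescue may be partial.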